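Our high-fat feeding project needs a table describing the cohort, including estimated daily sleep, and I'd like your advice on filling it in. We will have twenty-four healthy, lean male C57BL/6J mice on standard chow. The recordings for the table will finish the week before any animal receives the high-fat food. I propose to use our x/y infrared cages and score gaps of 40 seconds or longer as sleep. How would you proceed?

The usual approach is the one you propose, and its flaw appears when diet-induced obese mice are compared with lean ones: it fails to recover the extra one to two hours of daily sleep known from EEG. Your recordings end before high-fat feeding begins. Every mouse will be healthy, lean and eating chow, which is where the rule is validated, so go ahead.

1. Let the mice settle into single housing for seven days.
2. Record three full days of beam breaks at 10-second resolution.
3. Mark each unbroken series of at least four empty bins as sleep, counting its entire length.
4. Add up the marked seconds for each mouse, divide by 3,600 to get hours, and divide by three for the daily average.
5. Total the raw counts by two-hour block, light and dark phase, and day to describe locomotor activity.

Enter the cohort's mean and standard deviation in the table as baseline sleep in hours per day, estimated by the 40-second rule.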